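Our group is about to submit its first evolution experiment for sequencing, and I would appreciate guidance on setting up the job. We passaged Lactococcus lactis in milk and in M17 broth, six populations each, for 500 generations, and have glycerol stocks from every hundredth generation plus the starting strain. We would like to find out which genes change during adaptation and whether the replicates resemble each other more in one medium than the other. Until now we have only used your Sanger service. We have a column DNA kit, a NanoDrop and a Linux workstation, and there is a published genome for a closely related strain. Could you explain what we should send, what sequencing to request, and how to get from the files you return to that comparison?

Send us at least 13 DNA samples, from the twelve generation 500 populations and the starting strain. Request Illumina whole-genome sequencing with paired 150 bp reads and about 1 Gb per sample, roughly 400-fold coverage. Add Nanopore sequencing and a hybrid assembly for the starting strain, because the published relative will differ in plasmids, prophages and insertion sequences. If the budget allows, include the intermediate stocks (61 samples in all), which show when mutations arose and which ones lasted. Endpoints alone will still give you candidate genes and similarity at generation 500.

Revive a generous scrape of each stock with minimal growth and no colony picking, to preserve diversity. Milk interferes with extraction, so clear those cultures with sodium citrate and wash the pellets, or give all the populations one short outgrowth in M17 with your usual sugar. Before the column, treat with 20 mg/mL lysozyme for 30 to 60 minutes at 37 °C, and include RNase.

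Aim for 500 ng at 20 ng/µL or more in 10 mM Tris, plus 1 to 2 µg of unvortexed ancestral DNA for Nanopore, and confirm the requirements when booking. Your NanoDrop should show a 260/280 ratio near 1.8, but it often overestimates concentration, so request fluorometric quantification.

You will receive paired FASTQ files, which your workstation can handle. Trim them with fastp, annotate the ancestral assembly with Bakta, and run breseq against it in polymorphism mode (-p) for every sample. Exclude anything also called in the ancestor, and combine the results with gdtools COMPARE. Check plasmid coverage too, since lactose and protease genes are often plasmid-borne and can be lost in broth. If long reads are unaffordable, a SPAdes assembly of the ancestor works for most point mutations.

Finally, list the genes with protein-altering mutations above 10% frequency in each population. Those hit independently in several replicates are your best adaptive candidates. For each pair, divide shared genes by total distinct genes (the Jaccard index), average within each medium, and test the difference across all 924 ways of splitting the populations into two labelled groups of six.

If you sequence the intermediates, also build the gene lists using only mutations detected at two or more time points in a population. Variants seen once can pass the 10% cutoff and add unshared genes, so the medium with more of them looks less repeatable. Report both versions and base claims about lasting change on the filtered one, checking whether it holds when you restore high-frequency mutations first seen at generation 500.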